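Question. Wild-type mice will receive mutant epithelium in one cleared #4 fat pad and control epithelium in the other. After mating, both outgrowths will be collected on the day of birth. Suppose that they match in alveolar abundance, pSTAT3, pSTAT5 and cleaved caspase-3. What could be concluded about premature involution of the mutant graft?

Model answer. A negative result is being drawn from one anatomical site. That misleads when the site is made to represent others that can behave differently. In a whole-body mutant with underweight pups, for example, thoracic #3 can regress while #4 markers stay normal, so the explanation for poor growth is missed.

Here, however, the claim concerns only the graft, and the graft itself was examined. The #3 glands contain no mutant epithelium, and no combined milk output is being explained. Sampling #4 alone is therefore correct. Compare each outgrowth with its opposite control, using the host as the replicate, and conclude that the mutant graft shows no detectable premature involution at birth.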